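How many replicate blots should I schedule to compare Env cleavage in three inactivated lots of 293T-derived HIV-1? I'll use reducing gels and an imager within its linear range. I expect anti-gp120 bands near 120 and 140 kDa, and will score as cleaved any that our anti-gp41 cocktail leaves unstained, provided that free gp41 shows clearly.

Saturation is the usual concern in densitometry, but your linear range covers that. What troubles me is that one form of a molecule is vouching for the detection of another, which may not offer the same recognition site. Geneticists meet this when unexpected splicing removes a primer site, so that a reporter's RNA seems absent from cells that glow with its protein.

Your cocktail can, for unknown reasons, stain gp41 strongly and miss uncleaved gp160 running near 140 kDa. Every replicate would then overstate cleavage.

Before choosing a number, test that band as probable precursor. Use the membrane-proximal (MPER) antibody 2F5 at 2 µg/ml, if your strain has the epitope, with gp160 and Env-free controls. After complete PNGase F digestion, anti-gp120 products near 60 and 90 kDa would support a mixture. If so, estimate cleavage as lower/(lower + upper) from anti-gp120 intensities, and let that ratio's scatter set your replicates.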